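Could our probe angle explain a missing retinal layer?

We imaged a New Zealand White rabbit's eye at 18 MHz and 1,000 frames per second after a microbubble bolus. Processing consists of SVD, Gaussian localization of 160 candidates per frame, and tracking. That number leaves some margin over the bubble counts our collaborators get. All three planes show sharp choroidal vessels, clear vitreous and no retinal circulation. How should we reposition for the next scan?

Angle can matter, since rabbit retinal vessels occupy a horizontal band, but test your 160-candidate cutoff first. Your collaborators' counts may come from cleaner data. In yours, noise and clutter could use up the allowance before any retinal bubble qualifies.

Delete the cutoff and repeat an otherwise identical run. If vessel-shaped structures appear more strongly in the retina than in the vitreous, your plane already contained them. The crowding explanation is unproven, but this check doesn't depend on it.

Expect too many false positions for measurement. To obtain a usable map, work in this order:

1. Stabilize the frames using phase correlation.
2. Run SVD on about 800 frames, thresholding at the first inflection of the singular values.
3. Calculate the intensity standard deviation in representative vitreous and subtract it from every pixel.
4. Process positive and negative temporal frequencies separately.
5. Localize uncapped, starting with a 3 × 3 pixel Gaussian and comparing sizes.
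6. Link by optimal assignment, rejecting tracks shorter than 10 consecutive frames.

If the retina remains missing, investigate positioning, filter losses, sensitivity and actual perfusion.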